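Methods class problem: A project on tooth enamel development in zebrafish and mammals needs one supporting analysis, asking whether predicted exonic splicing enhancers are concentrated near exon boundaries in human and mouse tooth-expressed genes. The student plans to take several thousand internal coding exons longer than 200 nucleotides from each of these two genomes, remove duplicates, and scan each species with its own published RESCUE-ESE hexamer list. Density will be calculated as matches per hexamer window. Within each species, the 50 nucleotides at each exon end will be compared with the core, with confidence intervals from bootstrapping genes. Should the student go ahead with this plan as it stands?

The first thing to consider is whether the regions can be compared fairly. Exons longer than 200 nucleotides leave a core of more than 100 after both ends are removed, so the regions never overlap, and counting matches per hexamer window corrects for their unequal lengths. Using internal coding exons also keeps untranslated sequence out of the comparison.

Circularity would be a concern if the hexamers had been chosen for lying near boundaries. However, RESCUE-ESE selects them for enrichment in exons over introns and in exons with weak over strong splice sites, which does not guarantee an excess at the ends relative to the core. The human and mouse lists differ in size, which would distort a comparison of absolute densities between species, but each contrast here uses one list within one species.

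The splice site consensus does extend into the exon, although only by about three nucleotides. It therefore touches just a few of the roughly 45 windows at each end and has little room to drive the result. Codon usage and base composition may also vary along an exon. That would matter for a claim that selection on splicing caused the pattern, but the question is only whether predicted enhancers are concentrated there. Likewise, a background gene set would be needed only to claim that tooth genes are unusual.

Finally, overlapping hexamers and exons from the same gene are not independent. Bootstrapping whole genes preserves that dependence, while removing duplicates prevents shared exons from being counted repeatedly. With several thousand exons, a few repetitive enamel genes are unlikely to dominate.

None of these risks seriously threatens the descriptive question being asked about these long exons, so yes, the student should go ahead as planned.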